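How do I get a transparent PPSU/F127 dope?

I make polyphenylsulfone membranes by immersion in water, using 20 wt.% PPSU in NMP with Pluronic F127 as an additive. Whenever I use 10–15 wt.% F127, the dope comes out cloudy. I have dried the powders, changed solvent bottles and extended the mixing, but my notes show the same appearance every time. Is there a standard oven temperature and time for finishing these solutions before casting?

Cloudiness like this arises when the mixture separates into two liquid phases that scatter light. In this system heating promotes separation, and more F127 lowers the temperature at which it begins. Your compositions are two-phase from 20 °C to around 200 °C, about where NMP boils, so no oven setting will work, however dry the ingredients are.

What works is chilling the dope and then letting it rise only to room temperature. It becomes homogeneous and is slow to demix again. Complete everything involving heat first.

1. Dissolve both polymers in the NMP with vigorous stirring for about 5 hours at 120 °C.
2. Close the flask and degas for about 12 hours at 60 °C.
3. Cool to ambient temperature and gently stir any layers together. It will still be cloudy.
4. Seal it and place it at about −16 °C. It may gel, which is acceptable. There is no established duration, so start with overnight and use small aliquots to see whether less will do.
5. Set it on the bench to reach 20–25 °C, probably over a few hours. Leave the seal on to exclude condensation.
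6. Look for transparency, smooth flow and an absence of layers or gel lumps. If it is hazy, try a longer chill before reformulating.
7. Cast without delay, with the plate and blade at room temperature. Follow the turbidity of a spare portion to learn your working time.

The result is metastable. Warming it to reduce viscosity or remove a last bubble can undo your work.

The evidence is limited to one grade of each polymer and rests mostly on visual judgments. Shelf life is unknown, as is whether milder cooling is enough. For your own grades or other concentrations, observe sealed samples both above and below room temperature, and include one that you chill and bring back.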